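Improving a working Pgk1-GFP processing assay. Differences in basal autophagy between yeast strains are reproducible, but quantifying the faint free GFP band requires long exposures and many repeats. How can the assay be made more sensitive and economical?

I would first put more free GFP on the membrane and detect it separately from the much brighter fusion.

- Concentrate samples by TCA precipitation and try 0.5 to 1 OD600 unit per lane on a 12% gel, checking linearity with a dilution series.
- Transfer to 0.2 µm PVDF in 20% methanol without SDS to improve retention of the 27 kDa band.
- Cut the membrane near 40 kDa and use high-sensitivity ECL only on the lower strip. Measure the fusion from a 1:20 dilution, and include a common reference lysate on each blot.
- Compare two or three GFP antibodies on one lysate, since sensitivity varies considerably. Incubate strips overnight at 4 °C in small volumes and reuse the primary.

Include an atg1Δ control, because greater sensitivity also reveals autophagy-independent clipping. Harvest at a fixed OD after several generations in log phase, as stable GFP carried over from a saturated starter adds scatter.

If you have many strains, Pho8Δ60 with the fluorescent substrate 1-naphthyl phosphate is cheaper per sample, although it requires new strains and basal activity sits close to background. For a few especially faint samples, GFP nanobead capture can concentrate the signal, provided the beads are in excess over the fusion. I would avoid boosting the band with rapamycin or starvation, since you would no longer be measuring basal autophagy.

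If the band stays faint, arresting division with 200 mM hydroxyurea for 4 to 8 hours may reduce dilution of free GFP by growth without inhibiting TORC1. This Pho8Δ60 technique may not carry over to Pgk1-GFP, so check that wild type stays near baseline and your strains keep their ranking.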